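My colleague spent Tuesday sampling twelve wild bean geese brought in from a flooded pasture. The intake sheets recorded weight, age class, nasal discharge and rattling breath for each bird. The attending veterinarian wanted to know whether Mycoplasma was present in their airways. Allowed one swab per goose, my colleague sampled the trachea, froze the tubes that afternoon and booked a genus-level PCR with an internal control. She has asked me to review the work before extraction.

The sampling is appropriate. Had she been looking for carriers among apparently healthy wild geese, I would have asked for cloacal swabs, because such birds commonly harbour mycoplasmas there while testing negative in the throat. These geese have respiratory signs, however, and the question concerns their airways. A cloacal positive could reflect ordinary carriage and would not tell the veterinarian what is in the trachea. She should extract and run the samples as booked, then report tracheal positives out of birds tested, noting that finding DNA does not prove it caused the illness.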